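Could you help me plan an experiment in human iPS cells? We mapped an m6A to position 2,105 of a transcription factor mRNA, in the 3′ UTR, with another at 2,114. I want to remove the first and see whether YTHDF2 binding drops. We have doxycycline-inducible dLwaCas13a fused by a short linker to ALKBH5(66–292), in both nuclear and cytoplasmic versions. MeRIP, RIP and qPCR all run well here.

The usual design parks the guide beside the site so that ALKBH5 has single-stranded RNA to work on. Its flaw is that your fusion seems to act only on a base within the guide's target, and missing by 3 nt can mean no editing. Distances that suit other Cas13 editors are unsafe here.

1. **Cover 2,105.** This is the decision that matters most. Take bases 2,091–2,118, confirm that this 28-nt window is unique, and use its reverse complement as the spacer.

2. **Add alternatives.** Try 2,084–2,111 and 2,080–2,107 too. Both contain your site while excluding 2,114, and nobody knows the best position within a spacer. The evidence for strict overlap is slim, so check it with an upstream flanking guide, which will probably be negative.

3. **Choose the cytoplasmic editor.** Either version can demethylate, but this is the one suited to YTHDF2-mediated decay. Give doxycycline for about 24 hours and keep uninduced wells.

4. **Measure individual bases.** Use SELECT, which reads methylation through elongation, ligation and qPCR. For each sample, ΔCt is the Ct at 2,105 minus the Ct at an unmethylated position on the same mRNA. Subtract the uninduced ΔCt from the induced ΔCt to obtain ΔΔCt. Relative product is 2^(−ΔΔCt), and it rises as methylation falls. Removal will be partial. MeRIP would merge your two sites and could hide much of it.

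5. **Assay 2,114 separately.** Do not assume it is spared. Keep the guide that best demethylates 2,105 while leaving its neighbour alone.

6. **Control the binding experiment.** Perform YTHDF2 RIP with that guide and the active editor, that guide and the inactive H204A fusion, and a non-targeting guide. Normalise each to input. The guide sits where YTHDF2 would bind and may block it directly, so credit demethylation only with the loss beyond that seen with H204A.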